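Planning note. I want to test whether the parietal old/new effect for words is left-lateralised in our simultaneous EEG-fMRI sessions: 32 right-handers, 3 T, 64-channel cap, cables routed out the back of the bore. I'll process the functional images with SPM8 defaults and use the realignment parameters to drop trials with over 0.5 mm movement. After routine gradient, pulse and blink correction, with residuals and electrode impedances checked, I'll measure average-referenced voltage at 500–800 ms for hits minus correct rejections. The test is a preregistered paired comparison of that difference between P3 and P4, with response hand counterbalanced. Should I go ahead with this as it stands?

My claim rests on a difference between two electrodes, so what could hurt me is something that differs both between sides of the head and between hits and correct rejections. The average reference is imperfect with 64 channels, since the underside of the head goes unsampled. But the same reference is subtracted from P3 and P4, so it cancels exactly in my comparison.

The scanner deserves more thought, because the magnet makes this a different recording from one in a booth. Pulse artefact often has opposite polarity over the two hemispheres, and cable vibration need not be symmetrical either. A fixed asymmetry, though, appears in both trial types and subtracts out. To imitate my effect, the leftover artefact would have to follow the memory judgement consistently across people. Heart rate can vary with recognition, but beats fall at scattered times relative to word onset, and I am correcting them and checking residuals. I expect some extra noise there, with little bias.

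SPM8 is old, and its default templates and image orientation conventions would matter if I were assigning activations to a hemisphere. Here it supplies only rigid-body movement estimates, and left and right come from the cap. Those estimates arrive once per volume and will miss some brief twitches, but they serve as a coarse filter on top of the EEG checks. Nothing in that step favours P3.

Button presses could produce a lateralised difference tied to condition, since old and new answers require different movements around my measurement window. Counterbalancing the hands reverses that contribution across participants, so it should largely vanish from the group mean. With 32 people I have reasonable power for a medium-sized paired effect, although a small asymmetry could escape me.

I am fairly confident that the comparison answers my question at the scalp, which is where this effect is defined. I will go ahead as planned and run the preregistered P3 versus P4 test unchanged.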